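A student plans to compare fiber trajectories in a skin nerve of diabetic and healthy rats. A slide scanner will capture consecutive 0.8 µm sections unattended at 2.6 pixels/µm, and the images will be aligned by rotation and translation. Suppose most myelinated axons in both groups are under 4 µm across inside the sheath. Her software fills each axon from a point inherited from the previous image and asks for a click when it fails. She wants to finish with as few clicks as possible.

In stacks like these, widening the gap between images raises failures per step faster than it cuts the number of steps.

**1. Would loading alternate sections halve her clicks?**

No. Over the same length of nerve, she should expect about a third more. She would take half as many steps, but each would fail well over twice as often. Loading every third section adds nearly half to the total.

**2. Which fibers will demand the most attention?**

Those under about 4 µm cause most interruptions and are hit hardest by skipping. If, as is likely, the extra failures come from profiles moving or deforming between images, a narrow interior simply leaves the inherited point less room to land.

**3. What should she load, and what work will remain?**

The complete series needs the fewest clicks, at roughly one per axon in twenty images. Some mistakes raise no prompt, so she must also look for traces that jump to a neighbor. She should load every 0.8 µm section for both groups and reserve time for that inspection.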